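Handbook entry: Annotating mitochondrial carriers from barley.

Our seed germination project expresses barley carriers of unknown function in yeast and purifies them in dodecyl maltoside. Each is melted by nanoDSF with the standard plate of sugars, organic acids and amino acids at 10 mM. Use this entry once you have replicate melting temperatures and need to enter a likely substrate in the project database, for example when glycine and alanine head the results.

1. Withhold the annotation initially. At 10 mM, glycine and alanine can add about 0.5–1°C nonspecifically, however reproducible or isolated the hits.
2. Retest at 10 and 50 mM alongside several carriers with known, unrelated substrates in matched conditions. This reveals shared stabilization, whose size in barley proteins is uncertain.
3. Subtract each protein's own compound-free melting temperature, because baselines differ.
4. Pursue shifts that are unique to the target or much larger there. Otherwise, screen more compounds, since the substrate may be missing.
5. Confirm by liposome uptake, because binding does not prove transport.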